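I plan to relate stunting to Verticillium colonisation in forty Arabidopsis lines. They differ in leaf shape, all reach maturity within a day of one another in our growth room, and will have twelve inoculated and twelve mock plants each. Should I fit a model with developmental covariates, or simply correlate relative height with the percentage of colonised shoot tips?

Your question resembles those in which a score picks up a second quantity, as when a brain-image smoothing method wins a comparison merely by smoothing less. With Verticillium, that quantity can be development time. Slow families tend to be more stunted and less colonised, which probably explains why the healthiest-looking ones can carry more fungus, even when the traits have separate loci.

That route requires some lines to be appreciably slower than others. Yours mature together, so a covariate would have almost nothing to explain.

Use the simple correlation. Divide each line's mean inoculated height by its mock mean, plate shoot tips at first fruit maturity, and report the coefficient with its interval.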